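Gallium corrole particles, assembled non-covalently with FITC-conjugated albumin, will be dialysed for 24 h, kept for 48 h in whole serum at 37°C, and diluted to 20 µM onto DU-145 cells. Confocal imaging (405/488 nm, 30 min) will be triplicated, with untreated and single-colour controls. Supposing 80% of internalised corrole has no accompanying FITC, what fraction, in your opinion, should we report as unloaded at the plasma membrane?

Corrole without FITC indicates unloading at the plasma membrane only if the corrole was still attached to labelled albumin when it reached the cell, and only if any accompanying FITC would have remained visible.

The first condition is threatened by the serum incubation. Whole serum contains roughly 600 µM unlabelled albumin, probably a large excess over the labelled protein, along with lipoproteins that also bind amphiphilic corroles. Because the assembly is non-covalent, serum albumin can replace the labelled coat, and corrole can migrate onto serum carriers. Either process gives FITC-free corrole that may enter cells with a protein still attached. Surviving dialysis offers little reassurance, since buffer provides no competing binding sites. For exchange to be negligible, the assembly would need a half-life of many days in serum at 37°C. Even a half-life of 20 hours would leave about 80% exchanged after 48 hours, enough to explain the entire observation. Substantial exchange is therefore likely.

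The second condition is also doubtful. Fluorescein loses much of its fluorescence at endosomal pH, and some internalised albumin will reach acidic compartments within 30 minutes. Intact particles could then appear FITC-negative. Untreated and single-colour controls address autofluorescence and bleed-through, but correct neither this quenching nor prior exchange.

No fraction should be reported as unloaded at the membrane from this design. The supportable statement is that 80% of internalised corrole signal lacked detectable FITC after 48 hours in serum, and true membrane unloading could be anywhere from none to most of it. To measure it, the serum-incubated material should first be separated by size-exclusion chromatography, following corrole and label separately to establish what remains associated. Uptake should then be imaged over a short time course with freshly purified particles in serum-free medium, using a pH-insensitive albumin label.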